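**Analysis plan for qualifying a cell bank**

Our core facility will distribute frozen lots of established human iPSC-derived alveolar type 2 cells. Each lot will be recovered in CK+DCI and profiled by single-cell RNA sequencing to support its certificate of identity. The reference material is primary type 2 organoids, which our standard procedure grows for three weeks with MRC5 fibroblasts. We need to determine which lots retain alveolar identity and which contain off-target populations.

**Test conditions.** Release decisions will rest only on feeder-free cultures. Applying the reference procedure to the lots could fail sound material, since MRC5 exposure can erode SFTPC expression and generate KRT17-positive transitional cells in a week. These would be mistaken for a manufacturing defect.

**Timing.** Reference organoids will start with their fibroblasts 21 days before capture. Recovered lots, which reach confluence much sooner, will start alone at 400 cells/µL of Matrigel seven days before capture. Both will receive CK+DCI every second day. A trial run will adjust these provisional intervals until confluence aligns.

**Measurements.** The same capture will include uncultured type 2 cells from the reference donors. Sorting will retain viable cells, with EPCAM selection for cocultures and no SFTPC selection. Each lot's report will give its Pearson correlation with both references across approximately 3,000 variable genes, and its fraction of SFTPC-low cells with elevated KRT17, KRT8 and CLDN4.

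**Scope.** Certificates will state that lots and references differed in feeders and culture length. Support for the feeder response comes from a single iPSC line, so each banked line will undergo a separate one-week coculture check of SFTPC and KRT17.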